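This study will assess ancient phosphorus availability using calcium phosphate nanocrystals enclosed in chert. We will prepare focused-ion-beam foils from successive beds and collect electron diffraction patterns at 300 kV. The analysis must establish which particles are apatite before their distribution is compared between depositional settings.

Immediate indexing could misclassify particles by including quartz reflections or double-diffraction spots. Beam exposure reportedly removes quartz interference around greenalite and siderite in some chert, but apatite's endurance needs testing.

After documenting the quartz, we will record timed patterns from an expendable, recognizable apatite grain at fixed tilt and flux. If quartz fades and apatite's own reflections persist, with no shifted or additional spacings, we will expose the targets likewise and index the resulting patterns. Failing that, we will identify foil-spanning particles by low-dose nanobeam diffraction.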